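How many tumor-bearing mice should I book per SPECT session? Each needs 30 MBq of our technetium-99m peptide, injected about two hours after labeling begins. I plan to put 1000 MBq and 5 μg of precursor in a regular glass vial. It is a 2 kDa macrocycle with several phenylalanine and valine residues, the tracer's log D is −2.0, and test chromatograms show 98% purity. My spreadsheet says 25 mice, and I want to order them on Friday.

With that preparation, count on five at most until you know how much leaves the vial. Your spreadsheet assumes complete recovery, but regular glass can retain upwards of 80% of such a small peptide load. Neither clean chromatograms nor a negative log D excludes this.

The number of doses is starting activity × recovery × purity × decay factor / dose. At 20% recovery, that is 1000 × 0.2 × 0.98 × 0.79 / 30, or five. This is a thinly supported planning figure, so measure yours before Friday.

Prepare silanized vials containing 5, 15 and 30 μg, plus your regular vial, using the real volume and heating. Assay what you withdraw and what remains, correct for decay, and enter the withdrawn fraction in the spreadsheet. Expect improvement, though not necessarily full recovery. If the regular vial does well, keep it.

Using 15 μg gives about 133 GBq/μmol at labeling. That carrier may even help, as tumor uptake can peak at intermediate molar activity. Check with a pilot biodistribution, logging peptide mass per mouse, and size the sessions from repeated full-scale recovery.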